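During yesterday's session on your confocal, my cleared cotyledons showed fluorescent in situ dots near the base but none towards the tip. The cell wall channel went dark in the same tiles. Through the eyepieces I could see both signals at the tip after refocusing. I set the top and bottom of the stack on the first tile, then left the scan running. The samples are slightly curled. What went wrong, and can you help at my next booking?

The tips almost certainly curled out of the z range you set on the first tile. The scan reused those limits everywhere, so it imaged above or below the tissue there. Losing the wall channel too, and recovering both signals by refocusing, tells us that your staining is fine.

Yes, send me your booking time and we can go through the setup together. Using the wall channel at low power, we'll visit the base, tip and edges, then set the stack to cover the highest and lowest points with 10 to 20 µm spare. If that makes the scan too slow, we can use a focus map or separate regions with their own limits. A quick, coarse preview will confirm that every tile contains tissue before you leave it running.

Beforehand, try remounting a few cotyledons in clearing solution with a spacer close to their thickness, so the coverslip holds them gently flat. A small nick in the margin helps stubborn ones relax. Keep them close to the coverslip, since a raised tip can use up the objective's working distance.

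Keep yesterday's slides cold and dark and bring them along, as they should be fine to rescan. Don't count dots from the old scan, because even the middle tiles may be missing part of the tissue.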